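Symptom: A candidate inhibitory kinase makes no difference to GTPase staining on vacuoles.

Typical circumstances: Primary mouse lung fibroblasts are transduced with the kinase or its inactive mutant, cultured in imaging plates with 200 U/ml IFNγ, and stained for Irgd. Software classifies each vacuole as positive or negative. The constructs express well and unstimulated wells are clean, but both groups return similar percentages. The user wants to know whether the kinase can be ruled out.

Possible cause: Full induction can overwhelm an inhibitor, while binary classification hides reduced coating.

Remedy: Run controls at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Retest both constructs just above the loading threshold, partway up the curve and at 200. Segment vacuoles independently of Irgd and export background-subtracted intensities from matched, unsaturated exposures. At each dose, compute 1 − (active mean / inactive mean). Exclude the kinase only if this stays near zero across the responsive range. Supporting evidence is sparse, so redetermine the threshold for every cell type.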